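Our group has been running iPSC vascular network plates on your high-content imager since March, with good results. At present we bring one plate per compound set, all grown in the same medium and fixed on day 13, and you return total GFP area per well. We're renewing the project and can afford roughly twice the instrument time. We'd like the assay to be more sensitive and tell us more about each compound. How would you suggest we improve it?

I'd spend the extra time testing each compound both with and without added VEGF and FGF-2. If your networks grow from differentiating spheroids, these factors tend to favour outward sprouting over internal assembly without much changing final area, and a compound can abolish vessels in one medium but spare them in the other. Pilot this with your line, using minimal supplementation if networks fail without any. Put both media on each plate, each with vehicle and a reference inhibitor, and accept hits from either.

We should also extract length, branching, vessel width and fragmentation, and flag sheets or rounded cells, which needs no extra imaging and can be tried on your existing images. A quick nuclear stain channel would help flag toxicity.

If you currently test single doses and mainly want potency, use the extra wells for a concentration series instead. If timing matters more, image the same plate live around day 7 to help distinguish failed growth from regression.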